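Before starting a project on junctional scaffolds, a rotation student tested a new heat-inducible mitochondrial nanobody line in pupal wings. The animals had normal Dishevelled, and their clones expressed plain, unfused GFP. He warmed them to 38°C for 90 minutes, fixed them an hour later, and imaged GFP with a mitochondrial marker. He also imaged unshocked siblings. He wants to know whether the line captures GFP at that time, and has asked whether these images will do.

Most people would compare mitochondrial GFP enrichment in shocked and unshocked wings, and that is the right analysis here. He should draw a mask from the mitochondrial channel, subtract background, and divide mean GFP intensity inside the mask by that in the remaining cytoplasm. Each wing contributes one average. A clear increase after heating indicates capture, while enrichment in unshocked siblings suggests leaky expression, which rearing at 18°C can reduce.

More is required when the captured molecule belongs to a junctional assembly. Suddenly removing tagged Dishevelled can dislodge Prickle even with native Dishevelled present. The effect can extend outside the clone and fade quickly, so the answer then depends on when and where one looks.

His GFP is fused to nothing. Moving it extracts no scaffold and leaves no partners to be released, so there is no reason to add a null background, map neighboring cells or follow Prickle hourly. The existing images answer his question, and he can report whether the line captures GFP one hour after the shock.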